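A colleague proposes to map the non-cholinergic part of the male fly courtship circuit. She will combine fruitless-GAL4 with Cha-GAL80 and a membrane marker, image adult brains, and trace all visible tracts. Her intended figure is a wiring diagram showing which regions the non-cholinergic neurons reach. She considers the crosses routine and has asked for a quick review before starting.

A GAL80 transgene can leave reporter in cells that express the very gene whose promoter it uses. In adult fly brains, this happens with cry-GAL80 and at least one clock driver, where some CRY-positive groups stay visible and another cell type does not. Whether Cha-GAL80 does likewise with her driver has to be tested. If it does, tracing everything would put cholinergic tracts in her diagram.

She should regard every cluster in the fruitless-GAL4 pattern as a potential contributor. I recommend about ten male brains with Cha-GAL80 and ten without, sharing one bright, non-stochastic reporter and the same acquisition settings. She should counterstain for choline acetyltransferase and anatomical landmarks, then count labeled cell bodies in each cluster. A much sparser image is not enough, because a cluster is excluded only when its own cells lack the reporter.

If the cholinergic clusters vanish and her targets remain, she can trace as planned. Should any linger, even faintly, she can use their known anatomy to draft assignments for the other tracts. I approve the crosses with this comparison added, and in the mixed case she should publish only the routes and endings confirmed by an independent, narrower driver.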